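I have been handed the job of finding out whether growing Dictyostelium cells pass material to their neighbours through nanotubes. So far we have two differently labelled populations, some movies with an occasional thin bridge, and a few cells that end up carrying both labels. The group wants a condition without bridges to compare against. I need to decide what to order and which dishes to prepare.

My first instinct is latrunculin, but stripping F-actin from these amoebae doesn't guarantee that the bridges go. With 10 µM latrunculin B I should expect about 25 times as many, perhaps held up by microtubules. Switching to 5 µM latrunculin A won't help, since tubes form there too. I could end up subtracting the very transfer I want to measure.

So I'll order cytochalasin D and use it at 50 µM, which should leave no detectable tubes.

How will I know it worked, when untreated tubes are so scarce? I need four dishes: vehicle, cytochalasin D, 10 µM latrunculin B, and both drugs, all with equal DMSO. Plenty of tubes in latrunculin alone will show that I can see them, and none in either cytochalasin dish will show suppression. The evidence behind this is slim, so that check matters.

I'll treat for 30 minutes in HL5 at 22 °C and take live z-stacks without washing. Then I'll report vehicle minus cytochalasin as cytochalasin-sensitive transfer, since engulfment and motility may suffer too.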